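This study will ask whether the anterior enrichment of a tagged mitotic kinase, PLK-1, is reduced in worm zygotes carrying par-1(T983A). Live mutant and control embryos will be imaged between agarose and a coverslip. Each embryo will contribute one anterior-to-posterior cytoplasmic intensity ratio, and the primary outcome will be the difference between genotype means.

Compressed zygotes of this mutant can yield variable asymmetry measurements, which may extend to PLK-1 even with identically mounted controls. We will therefore first cross mounting time (before or during pronuclear migration) with mount type (pads or spacers) in both genotypes, comparing mean and spread at pronuclear meeting. Should early embryos differ, we will initially try restricting eligibility to zygotes already in migration or at meeting when covered, judged before fluorescence is viewed. Two visible pronuclei alone will not confer eligibility. Should all conditions agree, early mounts will be retained.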